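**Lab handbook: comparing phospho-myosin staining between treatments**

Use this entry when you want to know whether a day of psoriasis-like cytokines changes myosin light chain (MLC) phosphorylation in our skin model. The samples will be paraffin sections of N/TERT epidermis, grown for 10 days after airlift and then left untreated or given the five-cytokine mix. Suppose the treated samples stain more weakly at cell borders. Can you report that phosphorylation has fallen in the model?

The signal comes from antibody bound to phosphorylated MLC in the fixed cells, so it describes the culture that was fixed. Trouble arises when keratinocyte monolayers stand in for epidermis, because these cytokines raise phospho-MLC in monolayers and lower it in reconstructed tissue. These samples are sections of the stratified tissue itself, so the ordinary comparison is right.

1. Retrieve antigen in 10 mM citrate, pH 6.0, at 95°C for 30 minutes, because fixation masks antibody binding sites.
2. Stain treated and untreated sections together for mono- and diphosphorylated MLC, so that both groups receive the same reagents.
3. Image with fixed settings, so that brightness is comparable between slides.
4. Subtract background from the epidermal intensity in each field, because background adds signal unrelated to phosphorylation.
5. Average the fields within each culture and compare the groups, because cultures are the replicates.

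Read the weaker staining at face value, and report that 24 hours of cytokine treatment lowers MLC phosphorylation in the reconstructed epidermis.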